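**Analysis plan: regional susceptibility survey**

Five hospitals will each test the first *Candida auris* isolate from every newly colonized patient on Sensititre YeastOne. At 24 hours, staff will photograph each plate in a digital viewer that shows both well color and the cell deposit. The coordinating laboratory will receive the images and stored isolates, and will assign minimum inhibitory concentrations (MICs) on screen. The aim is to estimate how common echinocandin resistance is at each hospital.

A quick tally of color endpoints could overstate caspofungin resistance and make a hospital with one circulating wild-type strain appear to have a resistant outbreak. Inhibited cells can metabolize enough to turn every caspofungin well pink. True *FKS1* mutants also give pink rows, so color cannot distinguish the two.

After confirming adequate control growth, we will proceed as follows.

1. Where the caspofungin row changes color, readers will take the first purple or blue well and disregard any pink wells above it.
2. Where it is pink throughout, readers will enlarge the well bottoms and compare each deposit with the drug-free control. **The MIC will be the lowest concentration with about 50% less growth, irrespective of color.** It will be off-scale only if no well shows that reduction. The database will state which endpoint was used.
3. Anidulafungin, micafungin and fluconazole will be scored by color, because growth reading makes more resistant isolates appear susceptible to these drugs.
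4. Isolates with micafungin or anidulafungin above 0.25 mg/L will undergo *FKS1* sequencing. We will not screen at the tentative CDC breakpoint of 4 mg/L, which can miss roughly a third to a half of mutants.
5. For each hospital, we will report the proportions flagged and confirmed. No isolate will count as resistant on caspofungin alone.

Growth reading is subjective and off-label, and its support comes from one laboratory reading plates directly, with mutants from clade I only. Before the survey, two blinded readers will therefore score both endpoints, by image and by magnifying mirror, on sequenced mutants and wild types that include all-pink rows. We will run reference microdilution from the same suspensions and count false resistance and false susceptibility. We will also compare with genotype, since the reference method can miss mutants. The 0.25 mg/L threshold will serve only as a screen, and we will draw no conclusions about treatment outcomes.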